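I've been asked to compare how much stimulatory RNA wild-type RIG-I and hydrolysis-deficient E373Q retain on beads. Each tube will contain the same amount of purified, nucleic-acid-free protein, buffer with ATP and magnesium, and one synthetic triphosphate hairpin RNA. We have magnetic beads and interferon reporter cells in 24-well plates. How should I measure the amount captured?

One of these proteins is poor at releasing wrong partners, which makes me hesitate over simply measuring mass. When a limited binder meets a mixture, the plentiful component can crowd out the interesting one while total recovery looks excellent. From infected cells, E373Q yields extra RNA that barely stimulates reporters at all, probably because the protein is stuck on host RNA.

But crowding out takes a second RNA, and my tubes contain only the hairpin. The proteins bring none with them. Whatever RNA either one retains must therefore be the ligand, and more mass means more ligand.

The ordinary measurement will do. I'll bind, wash both sets of beads identically, extract the RNA and quantify it with a fluorescent dye against hairpin standards. Then I'll subtract the beads-only blank and report RNA per recovered protein.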